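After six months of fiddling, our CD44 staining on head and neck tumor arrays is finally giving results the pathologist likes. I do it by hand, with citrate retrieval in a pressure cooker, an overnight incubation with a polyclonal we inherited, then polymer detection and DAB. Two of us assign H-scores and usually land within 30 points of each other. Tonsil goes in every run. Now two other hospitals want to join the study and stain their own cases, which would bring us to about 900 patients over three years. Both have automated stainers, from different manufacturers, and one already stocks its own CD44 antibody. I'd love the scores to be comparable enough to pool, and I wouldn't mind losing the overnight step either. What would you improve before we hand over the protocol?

Replace the inherited polyclonal first, since you can't count on matching it when it runs out.

1. Choose one pan-CD44 monoclonal for all sites, ideally one lot. Check the hospital's clone, because variant-specific antibodies measure something different.
2. Optimize each stainer against your current slides, starting with 30 to 60 minutes of primary and comparing pH 6 and pH 9 retrieval. That should eliminate the overnight step.
3. Have every site stain the same 30 to 40 tumors, aiming for an intraclass correlation above 0.8.
4. Run negative, weak and moderate cores alongside tonsil, which can hide drift.
5. Agree on membrane scoring with reference images, and jointly review gaps over 30 points.
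6. Standardize fixation and use freshly cut sections.

If sites still disagree, stain centrally. Either way, restain your existing arrays before pooling.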